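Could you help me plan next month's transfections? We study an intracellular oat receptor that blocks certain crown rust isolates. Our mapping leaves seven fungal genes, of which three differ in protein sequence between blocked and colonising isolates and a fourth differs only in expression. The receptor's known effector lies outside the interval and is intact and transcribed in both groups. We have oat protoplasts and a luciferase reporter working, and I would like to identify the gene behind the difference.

Build your first experiment around rescue from effector-induced death. Since colonisers keep the trigger, your interval may hold a suppressor, and receptor-candidate pairs would give it nothing to suppress.

1. Clone the effector and the alleles of all four varying genes without signal peptides.
2. Verify that receptor and effector kill oat protoplasts, lowering receptor DNA if it kills unaided.
3. In one preparation, measure receptor only (B), receptor with effector (D), and receptor with effector and each allele (S). Hold effector DNA steady, using neutral filler.
4. Alongside these, pair each allele with receptor to test recognition, and duplicate the layout without receptor to catch nonspecific effects.
5. Score (S − D)/(B − D) per preparation. Zero means no protection and one means full protection, though partial rescue counts.

Pursue a gene whose colonising allele protects while the blocked allele does not, provided neither disturbs the baseline. Your expression-only candidate encodes the same protein in both groups, so if it rescues, ask whether colonisers express more of it. Because this assay uses overexpression, check any hit against phenotypes throughout your panel.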